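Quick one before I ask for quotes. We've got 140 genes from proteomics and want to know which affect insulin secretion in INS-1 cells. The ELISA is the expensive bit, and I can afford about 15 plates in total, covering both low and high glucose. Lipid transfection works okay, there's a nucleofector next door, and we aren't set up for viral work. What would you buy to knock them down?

I'd buy an arrayed custom library of pooled siRNAs, one pool per gene, designed against rat, since INS-1 is a rat line. Get quotes for Dharmacon ON-TARGETplus SMARTpools and siTOOLs siPOOLs at the smallest scale, plus non-targeting and positive controls such as Gck.

Your ELISA budget favours pools, which can rank genes as reproducibly as averaging four separate siRNAs in a quarter of the wells. At two glucose levels, 140 genes take 280 wells, or about four plates with standards and controls. Two independent runs with single ELISA wells use eight plates. Spend the rest on a pilot and confirming the best hits with two or three new siRNA sequences, since repeats can't remove off-target effects. Pools don't always match singles, so reserve two plates for a rough check: run a dozen genes both ways in duplicate at high glucose, keeping pools unless singles agree clearly better with another vendor's siRNAs.

Start with reverse transfection using RNAiMAX and 25 nM total siRNA, then compare 2.8 and 16.7 mM glucose at 72 hours. Check for at least 70% knockdown by qPCR on a couple of genes first, and borrow the nucleofector only if lipid falls short. Normalise to a cheap DNA stain so that cell loss doesn't look like reduced secretion, and freeze lysates to check insulin content for the hits.

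Also get a quote for an HTRF or Lumit insulin assay. If your reader supports one, it is often cheaper per well and could buy you more validation.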